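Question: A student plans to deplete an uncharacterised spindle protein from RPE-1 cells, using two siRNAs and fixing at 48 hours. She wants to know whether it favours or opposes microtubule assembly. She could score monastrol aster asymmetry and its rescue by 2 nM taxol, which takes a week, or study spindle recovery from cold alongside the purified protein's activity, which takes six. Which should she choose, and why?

Model answer: The quicker route infers the direction of a change from a downstream defect and its correction by a drug. That works only if the opposite change cannot give the same correctable defect, which is hard to guarantee when the mechanism is unknown. She would read rescued asymmetry as excess growth and call her protein an inhibitor, possibly inverting its role.

In HeLa cells, this pattern can also follow depletion of an assembly promoter, so it shows involvement without direction. Results vary among laboratories, and in RPE-1 cells the ambiguity is a suspicion to be tested.

She should take the longer route. After an hour on ice, she should rewarm control and depleted cells and measure prometaphase spindle volumes, starting at zero to reveal cold-resistant remnants. She should also test 1 µM protein on 2.5–5 µM tubulin, where buffer and BSA controls stay unassembled, and at a higher concentration to detect inhibition. Slower regrowth together with induced filaments would identify a promoter.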